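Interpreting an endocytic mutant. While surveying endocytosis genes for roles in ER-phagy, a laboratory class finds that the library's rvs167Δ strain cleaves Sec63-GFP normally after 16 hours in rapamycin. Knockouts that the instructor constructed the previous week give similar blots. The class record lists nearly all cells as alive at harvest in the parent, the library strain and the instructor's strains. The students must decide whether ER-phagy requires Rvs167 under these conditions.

The blots can be read in the ordinary way. For each lane, subtract background and divide the free GFP signal by the sum of free and fused GFP. Express this fraction relative to the parent treated alongside it, and compare independent cultures. Values near one support the conclusion that Rvs167 is dispensable under these conditions.

A healthy library strain deserves suspicion when the gene's biology predicts a much sicker one. Repeated passage can select suppressors that restore fitness, and a rebuilt knockout, lacking them, may die during prolonged treatment. This is the expectation for severe actin-patch defects such as loss of End3, which call for acute depletion and a readout within a few hours.

Here the deciding fact is that newly constructed knockouts were alive at harvest. They have had little opportunity to accumulate suppressors, they agree with the library strain, and death is not distorting their reporter cleavage. A role in endocytosis does not by itself disqualify the overnight assay. The class should keep the 16-hour endpoint and report normal ER-phagy.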